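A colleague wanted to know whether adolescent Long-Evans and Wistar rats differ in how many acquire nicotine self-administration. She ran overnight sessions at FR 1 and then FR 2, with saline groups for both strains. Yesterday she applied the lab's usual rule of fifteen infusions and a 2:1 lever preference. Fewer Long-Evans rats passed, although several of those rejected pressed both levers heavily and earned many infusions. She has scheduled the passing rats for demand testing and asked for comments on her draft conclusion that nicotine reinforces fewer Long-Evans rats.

The most important change is to put the heavy pressers back on the schedule. When an infusion costs only two presses, a rat may get all the nicotine it wants without favoring either lever. Raising the price can reveal a preference, and excluding such rats penalizes whichever strain discriminates later.

The fifteen-infusion rule also needs replacing, because overnight sessions can produce many infusions without drug. For each strain, calculate the upper 95% confidence limit of the saline mean over the same three sessions: mean + t × SD/√n, with n controls and n − 1 degrees of freedom.

Advance all rats above that limit whose catheters are patent. Those that first reach 2:1 during escalation, over a window fixed beforehand, are late acquirers and contribute demand data. Do not require the intake threshold again, since consumption drops with price. Rats that never discriminate remain non-acquirers.

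Evidence for this approach is limited, so she should show acquisition after FR 1, after FR 2, and with late acquirers. A shrinking gap would suggest delayed discrimination without proving the strains equivalent.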